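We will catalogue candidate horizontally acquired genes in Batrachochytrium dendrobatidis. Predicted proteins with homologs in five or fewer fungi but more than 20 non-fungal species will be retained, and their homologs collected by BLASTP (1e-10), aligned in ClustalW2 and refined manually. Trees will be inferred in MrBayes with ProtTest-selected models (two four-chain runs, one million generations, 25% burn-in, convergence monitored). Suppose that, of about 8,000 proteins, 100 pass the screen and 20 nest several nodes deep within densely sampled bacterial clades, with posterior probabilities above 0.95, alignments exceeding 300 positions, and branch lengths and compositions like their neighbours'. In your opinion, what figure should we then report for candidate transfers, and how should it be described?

These alignment tools and substitution models were built largely on well-behaved protein families, so I start with what they assume: sequences that align along their length, enough informative sites, and broadly similar composition and evolutionary behaviour across lineages. Comparisons between fungi and bacteria can violate all of these. A grouping can then depend on the tree-building method, with MrBayes giving high posterior probabilities to the wrong answer.

Do these twenty have the properties the method needs? They appear to. The alignments exceed 300 positions, branch lengths are ordinary, compositions resemble their neighbours', and dense sampling breaks up long branches. The usual causes of false attraction are therefore weak. An artefact would also have to carry each protein across several nodes into a bacterial clade. Maximum likelihood might lower some support values or change an immediate sister group, but I wouldn't expect it to move many of these proteins out of the bacteria.

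I also consider ancient inheritance followed by loss in other fungi. That could explain many of the hundred that pass the distribution screen, which is why I wouldn't report that figure as transfers. But an inherited gene should generally group with other eukaryotes or outside the bacterial radiation, so loss is a poor explanation for deep nesting.

Bacterial contamination would give deep nesting, although it would take a substantial stretch of foreign sequence to account for twenty genes. Nothing here suggests that in this culturable fungus, and a look at their scaffolds and flanking genes is enough to address it.

I would report 20 candidate horizontally acquired genes of probable bacterial origin, about 0.25% of the 8,000 proteins and 20% of those screened in, stating the nesting and support criteria. I would describe them as phylogenetically supported candidates from a conservative screen, which misses transfers shared widely among fungi. The count refers to genes, since duplication after acquisition could mean fewer transfer events.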